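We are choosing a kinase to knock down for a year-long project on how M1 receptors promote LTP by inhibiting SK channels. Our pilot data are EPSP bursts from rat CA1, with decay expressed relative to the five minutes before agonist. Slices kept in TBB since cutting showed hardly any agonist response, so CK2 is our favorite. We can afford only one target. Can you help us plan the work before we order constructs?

EPSP decay reflects more than SK current, and CK2 inhibitors can lengthen it even with those channels blocked. Your TBB baseline may therefore have been near a ceiling, which relative values would hide. Confirm the target before spending a year on it.

Treat slices for an hour or longer with vehicle, TBB or TMCB (10 μM each, for CK2), or Go6976 (100–200 nM, for PKC). Make perforated-patch recordings with 80 μg/ml gramicidin, bathing cells in 1 μM TTX and 10 μM XE-991. Measure tails at −50 mV after 100 ms pulses to +10 mV, first at baseline, then in agonist, then in 100 nM apamin. The SK fraction left is F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

Compare groups with vehicle using confidence intervals. Order CK2 constructs if both its inhibitors push F toward 1. If only Go6976 does, favor PKC, although a partial or spine-specific CK2 role remains possible.

Reports conflict across labs, so also inspect your pilot's raw time constants and test whether TBB slows decay after apamin.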